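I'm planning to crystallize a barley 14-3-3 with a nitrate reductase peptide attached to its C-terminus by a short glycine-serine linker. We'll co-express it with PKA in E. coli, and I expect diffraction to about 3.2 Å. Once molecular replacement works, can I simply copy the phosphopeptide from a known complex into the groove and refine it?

Best answer: Trace it first. In 14-3-3σ fusions, limited evidence suggests that an apparently phosphorylated linker serine can occupy a neighboring groove backwards, so check your barley protein too. Copying would then misassign both residue and direction.

Calculate a map without peptide, and count along each tail from the conserved C-terminal tryptophan as zero, including symmetry mates. Residue n lies within 3.8 × n Å of it, between alpha carbons, so long distances exclude early residues. Where density is poor, refine each candidate identically in both directions and compare omit maps. Keep your motif if it traces forwards into the pocket.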